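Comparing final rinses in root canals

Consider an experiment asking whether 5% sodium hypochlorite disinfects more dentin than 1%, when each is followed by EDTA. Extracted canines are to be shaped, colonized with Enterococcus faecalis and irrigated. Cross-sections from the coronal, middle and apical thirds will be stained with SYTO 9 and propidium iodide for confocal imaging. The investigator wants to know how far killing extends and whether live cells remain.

Red/total fluorescence may overstate killing here, because hypochlorite can make dentin itself stain red, especially when EDTA compounds the erosion. This staining fades outward from the canal, imitating disinfection. Saline controls lack the damage. The evidence is limited and mostly qualitative, with no correction factor, so measure the background directly.

1. Keep hypochlorite out of preparation. Shape with saline, open the tubules with the shortest effective exposure to sonically activated 17% EDTA, and rinse with ultrapure water.
2. Alongside untreated infected and uninfected controls, give uninfected roots each complete treatment. Match imaging settings, depths and root levels.
3. At high magnification, accept bacterial signal within tubules and reject rings or diffuse staining. Uninfected roots should score almost no killing. Otherwise, report fluorescence as confounded and use culture.
4. Outline the dead zone and subtract the lumen area. Divide each section into 16 equal sectors and record the fraction of evaluable sectors with green survivors where the irrigant reached.

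Report both measures as exploratory, comparing matching root levels and accounting for tooth and sclerosis.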